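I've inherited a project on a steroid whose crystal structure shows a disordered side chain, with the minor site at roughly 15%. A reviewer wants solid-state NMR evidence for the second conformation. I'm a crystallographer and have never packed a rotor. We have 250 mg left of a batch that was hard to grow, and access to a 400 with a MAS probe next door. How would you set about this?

I'd ask your neighbours for a carbon-13 CP-MAS spectrum and look for weak partners to the side-chain peaks. A 15% population should be visible if the peaks are resolved and the conformers exchange slowly. Fast exchange gives averaged peaks, so seeing only one set wouldn't disprove your model.

1. Book a day and a night, and have the NMR manager pack the rotor with you. A 4 mm rotor takes about 80 mg and a 3.2 mm about 30 to 40 mg, nearly all recoverable. Practise on glycine first.
2. Set your best crystals aside and crush the portion you need gently, since hard grinding can change the form or drive off solvent. Check its powder pattern against your calculated one, because a second phase could mimic a second conformer.
3. Start with 10 to 12 kHz spinning, a 1.5 to 2 ms contact time and high-power proton decoupling. Measure the proton T1 and use a recycle delay of about 1.3 times that.
4. Inspect the spectrum after an hour, then accumulate until the main side-chain peaks reach a signal-to-noise ratio near 100.
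5. Assign the peaks using solution shifts and a dipolar dephasing spectrum, which retains mainly quaternary and methyl carbons. Look for several side-chain pairs near 85:15, with distant ring carbons remaining single. Treat the ratios as approximate, since CP intensity depends on mobility.

If you see no partners, cool in 20 to 30 K steps as far as the probe allows. Side-chain peaks that broaden and then split reversibly are strong evidence for exchange. Bear in mind that if your structure was collected at 100 K, the populations may differ at room temperature.

If overlap is the obstacle, GIPAW shift calculations on both ordered models will show which carbons should separate best. Should the NMR remain inconclusive, report that alongside an omit map and occupancies refined at two temperatures, which makes a reasonable reply to the reviewer.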